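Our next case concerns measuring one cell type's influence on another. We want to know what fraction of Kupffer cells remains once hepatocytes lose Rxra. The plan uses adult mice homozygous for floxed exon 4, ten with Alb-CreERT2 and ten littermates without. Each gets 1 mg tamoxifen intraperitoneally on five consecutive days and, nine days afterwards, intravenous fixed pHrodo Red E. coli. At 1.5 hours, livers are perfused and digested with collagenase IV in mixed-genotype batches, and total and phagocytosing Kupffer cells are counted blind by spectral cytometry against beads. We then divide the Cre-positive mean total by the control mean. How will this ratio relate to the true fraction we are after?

We first check where the Cre acts, because Kupffer cells also express Rxra, and deleting it there would confuse their own requirement with the influence of hepatocytes. For that to happen, a substantial share of them would need to make CreERT2 while tamoxifen was present. However, albumin regulatory sequences drive expression in hepatocytes and are essentially silent in Kupffer cells and monocytes. Albumin transcripts in Kupffer preparations largely reflect ambient RNA or engulfed material, neither of which is a plausible route to widespread recombination. We can therefore treat the deletion as belonging to hepatocytes.

Both groups receive tamoxifen and bacteria, and although digestion recovers only some Kupffer cells, proportional losses shared across mixed batches cancel on division. Beads make the count independent of changes in other leukocytes, and using the total includes cells whether or not they took up E. coli. Our ratio should thus approximate the true fraction remaining nine days after tamoxifen, within sampling error. A value of 0.4, for example, would mean that about 40% remain.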